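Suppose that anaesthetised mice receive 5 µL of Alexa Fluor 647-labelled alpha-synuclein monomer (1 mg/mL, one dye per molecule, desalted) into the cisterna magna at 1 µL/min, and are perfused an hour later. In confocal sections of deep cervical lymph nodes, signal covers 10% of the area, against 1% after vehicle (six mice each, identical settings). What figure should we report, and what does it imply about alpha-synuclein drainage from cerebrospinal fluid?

The injection delivers 5 µg, roughly 0.35 nmol, into about 35 to 40 µL of cerebrospinal fluid. Infusion at 1 µL/min is roughly three times fluid production, but lasts only five minutes. It may hasten early outflow, but is unlikely to create a new route. Fluid turnover takes roughly two hours, and cisternal tracers reach cervical nodes within tens of minutes, so sampling at one hour is reasonable.

The dye could alter the protein's travel, since it adds about 1 kDa and several negative charges. However, the monomer is already acidic and about 14.5 kDa, and lymphatic outflow is mainly bulk flow that carries much larger proteins. The label might modestly change retention, but would have to open an otherwise closed route to reverse the conclusion. Desalting removes most free dye, and although some proteolysis is possible, small fragments are generally poorly retained through perfusion and processing.

The dose gives roughly 10 µM after mixing, against endogenous concentrations well below nanomolar. Saturable uptake or degradation could therefore matter less here than normally. This limits claims about the share of natural clearance, while leaving the demonstration of the route intact.

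Report 10% positive area against 1% with vehicle, an excess of 9 percentage points at one hour, with six mice per group. This supports drainage of cisternally delivered alpha-synuclein to deep cervical lymph nodes. Because the vehicle value is background and area is not mass, it does not represent a tenfold increase in drainage or the fraction of the dose cleared.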